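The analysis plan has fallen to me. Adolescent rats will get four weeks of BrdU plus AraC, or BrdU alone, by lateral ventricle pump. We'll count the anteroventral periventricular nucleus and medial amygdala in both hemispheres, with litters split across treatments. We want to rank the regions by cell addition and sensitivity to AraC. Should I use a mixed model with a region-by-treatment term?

Before choosing a model, I see that the sites being compared sit at unequal distances from the supply. If material disappears en route, the nearer site gets more, and a dose gradient passes for a biological difference.

The periventricular nucleus would then look more productive and more sensitive than the amygdala merely because of its position. No interaction term could separate those explanations.

Ventricular BrdU and AraC do seem largely restricted to periventricular progenitors in rats, leaving the medial amygdala unlabeled and unsuppressed, probably because they're cleared first. So I'll ask for daily intraperitoneal BrdU in both groups instead, and treat counts as relative. A preliminary AraC-versus-vehicle comparison must then establish knockdown in each region separately. If it appears only beside the ventricle, I'll report a probable delivery limit, and drop the sensitivity ranking.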